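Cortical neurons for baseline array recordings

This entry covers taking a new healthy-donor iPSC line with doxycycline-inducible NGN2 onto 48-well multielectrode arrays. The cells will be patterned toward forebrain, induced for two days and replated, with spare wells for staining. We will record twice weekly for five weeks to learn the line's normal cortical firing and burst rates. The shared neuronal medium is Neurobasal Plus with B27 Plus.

1. Set aside standard Neurobasal and retinoid-free B27 for the first seven days after replating. Neurons put directly into Plus shift toward a posterior identity despite patterning, gaining HOXA1 and losing TBR1 mRNA. They still fire, so the arrays will not alert you. Replace both base and supplement, because the responsible ingredient could be in either.

2. Pattern the iPSCs for six days in 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. The replating medium cannot create forebrain identity by itself.

3. Give 2 µg/mL doxycycline for two days to induce NGN2.

4. Spot 30,000 cells per PEI-coated well in the medium from step 1. Include 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097 to support induction, survival and differentiation. Refresh 70%, with additives, two days later.

5. On day five, remove dividing cells with 1 µg/mL mitomycin C for one hour. Replace everything with step 1 medium containing 100 nM RO4929097.

6. Move to the shared Plus medium on day seven, when it will support activity while leaving forebrain identity largely intact.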